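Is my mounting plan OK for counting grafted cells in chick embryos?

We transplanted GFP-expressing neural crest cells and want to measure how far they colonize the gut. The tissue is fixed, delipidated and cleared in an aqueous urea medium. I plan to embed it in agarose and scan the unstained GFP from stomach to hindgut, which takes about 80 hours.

Your 80-hour scan runs in the same direction as the migration. GFP dims with waiting as well as illumination, so even at low power you could miss the leading cells and underestimate colonization.

Supplement the clearing medium, agarose and chamber liquid with EDTP (Quadrol) at 1% by weight, confirm the refractive index, and equilibrate before scanning. Expect brighter cells and slower fading, with some loss remaining. Evidence for runs this long is thin, so first compare spare gut pieces with and without it, and return to your first stomach field when the scan finishes.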